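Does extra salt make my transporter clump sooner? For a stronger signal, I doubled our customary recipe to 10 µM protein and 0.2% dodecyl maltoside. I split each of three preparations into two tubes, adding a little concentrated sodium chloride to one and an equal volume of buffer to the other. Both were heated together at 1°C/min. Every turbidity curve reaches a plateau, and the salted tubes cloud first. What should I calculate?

Rejecting this result because you doubled the recipe would be a mistake. Scaling protein and detergent together can move a midpoint, which matters when the samples being compared differ in those concentrations. Your pairs came from one solution and were diluted equally, so salt is the only variable you changed. Subtract the appropriate blanks, fit a sigmoid to each curve, and take the salted midpoint minus its partner's. Report the mean paired difference with a confidence interval as the effect of salt on aggregation under these conditions.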